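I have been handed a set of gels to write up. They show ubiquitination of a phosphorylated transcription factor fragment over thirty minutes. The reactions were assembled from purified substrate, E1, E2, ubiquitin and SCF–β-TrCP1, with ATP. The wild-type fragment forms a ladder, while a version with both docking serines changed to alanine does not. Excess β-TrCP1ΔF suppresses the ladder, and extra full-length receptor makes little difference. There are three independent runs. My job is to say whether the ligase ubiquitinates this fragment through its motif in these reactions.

Most people would first quantify the ladders and read the mutant and ΔF lanes as evidence that the ligase acts through the motif. Is there any reason I shouldn't?

That reading goes wrong in cells or lysates. Mutation destroys the docking site and ΔF covers it, so either could shut out some other partner that really does the work. A harmless full-length control doesn't help, since the two receptor forms might occupy the site differently. There I would want both paralogs knocked out, the receptor added back, and wild type compared with mutant throughout. I couldn't take survival after siRNA as independence, either. Labs disagree over whether HIV-1 Vpu needs β-TrCP to counter tetherin, so each cell system needs its own check.

These reactions, though, were built from purified components. They contain one ligase and no alternative motif partner to displace. The ordinary reading holds, and I'll proceed as usual.

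1. I'll check that substrate input matches across reactions and that the exposures aren't saturated.
2. I'll subtract background and measure the unmodified band and the ladder in every lane.
3. I'll calculate the modified fraction as ladder signal divided by the sum of ladder and unmodified signal.
4. I'll plot that fraction against time and estimate initial rates from the early, linear points.
5. Within each run, I'll divide the mutant, ΔF and extra-receptor rates by the standard wild-type rate.
6. I'll show all three runs with their mean, next to a representative gel.

If the numbers match what I see by eye, I'll write, "Purified SCF–β-TrCP1 ubiquitinates the fragment in a manner that requires its docking motif." That answers the question I was given, and it needs no further experiment.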